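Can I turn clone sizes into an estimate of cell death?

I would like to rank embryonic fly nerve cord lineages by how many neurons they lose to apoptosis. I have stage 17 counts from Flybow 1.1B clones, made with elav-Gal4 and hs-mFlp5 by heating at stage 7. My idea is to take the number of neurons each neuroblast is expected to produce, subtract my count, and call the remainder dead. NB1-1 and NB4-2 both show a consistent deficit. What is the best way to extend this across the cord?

Best answer: That remainder includes living neurons that never received the clone's color, so it cannot be read as death. In this system, recombination seems to take place after the neuroblast delaminates, frequently after it has divided once. Its earliest progeny then keep the default GFP. Expect aCC and pCC to be absent from NB1-1 clones, TB from NB1-2, and usually RP2 from NB4-2, although those neurons are alive.

Your stage 7 pulse also undersamples late-delaminating neuroblasts, leaving about a fifth of lineages with little to rank. I would proceed as follows.

1. Establish coverage with two groups from one-hour collections at 25°C. Pulse one at stages 5–8 (2.5–3.5 hours old) and the other at stage 11 (6–7 hours old). Try 28 minutes on sealed agar plates in a 37°C bath, tuning for distinct clones.
2. Restrain further recombination at 14.5°C, for 16–18 hours in the early group and 20 in the late group. Follow with 5.5 and 2 hours at 25°C, respectively.
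3. Record live stage 16–17 stacks, and identify clones by their axons and their position against the GFP background.
4. Log lineage and group, retiming the pulse toward delamination for rare lineages. Count early lineages only in the early group, since late labeling would inflate their apparent losses.
5. Compare each clone with dye-labeled descriptions, and score absent cells as "unlabeled, fate unknown."
6. For the subtraction itself, obtain complete clones by applying DiI to single neuroectodermal cells. Match segment and stage, and confirm suspected deaths with a marker such as cleaved Dcp-1.

Do not just add two cells to every count. The moment of recombination is deduced from clone composition and can vary between clones. You can check the problem directly by staining for Even-skipped, which should reveal aCC, pCC and RP2 in their usual places even when they lie outside the colored clone.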